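When does a second opinion add almost nothing? Consider naming a freshwater bacterium from its ribosomal gene. Neighbouring genera differ so little that minor errors in a reference alignment can move it to the wrong branch. Another tree-building program, given that alignment, can simply repeat the mistake.

Now consider locating a regulatory protein on DNA by crosslinking it and retrieving it with antibodies. Some occupied sites escape detection, perhaps because transcription machinery blocks access, and a similar survey tends to overlook them again. Each second opinion has inherited the weakness of the first.

**Exercise**

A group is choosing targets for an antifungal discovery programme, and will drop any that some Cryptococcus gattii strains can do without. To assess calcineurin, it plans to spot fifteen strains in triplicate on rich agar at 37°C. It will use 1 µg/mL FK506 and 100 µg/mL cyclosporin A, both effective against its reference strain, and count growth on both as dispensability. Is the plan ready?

**Solution**

The decision depends on two assays that need the same thing to go right, so their errors may coincide. The drugs correspond to the two programs or surveys. Their access to calcineurin inside each strain corresponds to the alignment, or to the antibody's access to its site. Limited uptake, efflux or too little binding protein could weaken both, although none is a proven cause. The group risks discarding a useful target.

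The rule must therefore change. In a tolerant strain, deletion should be expected to do more damage than either inhibitor. Obtain two independent catalytic-subunit deletions in each tolerant strain and in the reference. Spot fivefold dilutions at 24°C and 37°C for 48 hours, comparing mutants with untreated parents. Losing three more spots at 37°C indicates roughly a 125-fold reduction. Residual mutant growth on agar can also understate dependence, so keep the target until triplicate liquid curves, run for up to 96 hours, show whether that advantage lasts.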